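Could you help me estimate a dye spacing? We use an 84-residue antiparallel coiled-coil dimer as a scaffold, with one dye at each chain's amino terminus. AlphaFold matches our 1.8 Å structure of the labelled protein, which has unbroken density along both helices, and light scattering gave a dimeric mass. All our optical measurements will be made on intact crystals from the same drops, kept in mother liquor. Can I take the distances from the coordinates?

Yes, use the coordinates. Coiled coils can mislead when a crystal structure is carried over to solution, where the chains may fold back into a shorter bundle of unchanged mass. Your experiment takes place in the very lattice you solved, and the continuous density establishes the chain path there, so solution scattering would add nothing.

Generate the symmetry mates and list distances between attachment sites, both within and between dimers. The nearest dye may belong to a neighbouring molecule. Use dye positions where they are resolved, and otherwise allow for linker flexibility.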